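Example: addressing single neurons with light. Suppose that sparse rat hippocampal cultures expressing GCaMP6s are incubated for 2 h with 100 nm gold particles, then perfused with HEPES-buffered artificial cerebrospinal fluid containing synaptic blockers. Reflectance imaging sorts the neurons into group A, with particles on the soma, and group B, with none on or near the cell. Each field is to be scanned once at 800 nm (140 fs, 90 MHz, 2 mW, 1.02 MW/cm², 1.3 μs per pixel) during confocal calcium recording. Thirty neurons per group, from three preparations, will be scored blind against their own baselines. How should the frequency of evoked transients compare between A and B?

Let's start with what the gold does to the light. A 100 nm sphere resonates in the green-yellow, so we might worry that 800 nm is too far off resonance. Taking a rough absorption cross-section of a few hundred square nanometres, 1 MW/cm² deposits a few microwatts, giving about ten degrees of average surface heating, with brief excursions of tens of degrees inside the particle at each pulse. We also have peak intensities near 80 GW/cm², further enhanced at the gold surface. The dwell is short, but these conditions should be enough to perturb an adjacent membrane and admit calcium, which GCaMP6s reports sensitively.

Next we ask whether the beam could stimulate bare neurons and erase the contrast. Femtosecond light can do that, but it generally takes tens of milliwatts or a beam parked for milliseconds. We have 2 mW, about 22 pJ per pulse, and only about 120 pulses per pixel. Water absorbs very little here, and multiphoton effects fall steeply with power, so direct stimulation should be rare. Any light produced by the scan itself would end with the scan, whereas a real GCaMP6s transient lasts seconds.

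Could activity spread from A to B, or could spontaneous events fill the gap? We have sparse cultures, blocked synapses and no particles near the B cells, and heating fades within roughly a micrometre of each particle. Comparing each neuron with its own baseline accounts for the remaining background.

So we expect evoked transients to be clearly more frequent in A, time-locked to the scan and starting near the particles, while B stays at or near its spontaneous rate. Not every A neuron need respond, since particle number, membrane contact and focus vary. That difference would demonstrate particle-dependent calcium stimulation, though not necessarily action potentials.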